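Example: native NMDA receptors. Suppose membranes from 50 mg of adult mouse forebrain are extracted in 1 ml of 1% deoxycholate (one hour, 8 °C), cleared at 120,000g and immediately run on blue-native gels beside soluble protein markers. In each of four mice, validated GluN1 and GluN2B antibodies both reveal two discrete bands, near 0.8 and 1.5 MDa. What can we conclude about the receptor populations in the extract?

Let's follow the receptor out of the membrane. Deoxycholate releases it with whichever partners survive an hour in cold detergent, while weak partners fall away. At 120,000g, we lose receptors still held in insoluble postsynaptic material, along with large aggregates. That limits what we can say about the whole brain, but our question concerns the extract.

Next the receptor enters the gel, where Coomassie replaces much of its detergent. Could leftover detergent and lipid make one species look like two? A tetramer is roughly 0.55 to 0.6 MDa, and its coating and shape could readily put it at 0.8 against soluble markers. To explain the upper band, though, we would need a distinct subset of identical receptors to carry another 0.7 MDa of apparent mass, with little in between, in all four mice. Variable coating usually shifts or broadens a band, so this is unlikely to explain the split.

Could receptors instead stick together on the way? Cold handling, hard clearing and immediate loading give little opportunity, and nonspecific aggregation tends to produce smears, ladders or material in the well. A specific receptor dimer remains possible, since 1.5 is close to twice 0.8, but that would still be a larger assembly.

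Finally we transfer and probe. Large complexes may stay behind in the gel or hide epitopes, so intensities only approximate abundance. Both validated antibodies mark both positions, which supports assembled receptors in each.

We can conclude that the extract contains at least two reproducible size populations of GluN1/GluN2B-containing receptors, with apparent masses near 0.8 and 1.5 MDa. The smaller fits a tetramer with few or no partners, and the larger is a higher-order assembly, probably involving additional proteins. Identifying its components would take antibody shifts or purification and mass spectrometry.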